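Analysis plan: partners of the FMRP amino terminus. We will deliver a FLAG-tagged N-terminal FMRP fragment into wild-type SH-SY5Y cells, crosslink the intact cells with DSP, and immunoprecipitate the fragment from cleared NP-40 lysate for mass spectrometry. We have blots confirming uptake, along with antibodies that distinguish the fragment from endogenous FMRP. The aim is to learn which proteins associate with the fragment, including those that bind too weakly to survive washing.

A partner list from this experiment reflects only the material that stays in solution through the clearing spin. FMRP associates with itself and with ribosomes, and the customary 0.5–2 mM DSP can send most of the bait into the pellet, probably by joining assemblies together. Our provisional dose is therefore 10 µM, about a hundredth of the usual amount. A pilot will settle it, and must reach well below 50 µM because solubility may be preserved only around 1–10 µM.

1. We will dissolve DSP freshly in dry DMSO at 10 mM (4.04 mg/mL) and prepare 100× stocks for final doses of 0, 0.5, 1, 5, 10, 25, 50 and 100 µM.
2. Washed cells will be treated in PBS for 30 minutes at room temperature and quenched for 15 minutes in 20 mM Tris, pH 7.5. Cell density and volume per dish will stay fixed through scale-up, since reagent per cell may matter.
3. We will lyse in 25 mM Tris, pH 7.4, 150 mM NaCl, 1 mM EDTA, 1% NP-40 and 5% glycerol, spin, and retain both fractions.
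4. Equal cell equivalents will be blotted under reducing conditions for the fragment and its partner, endogenous FMRP.
5. For each protein, we will plot pellet signal divided by soluble signal against dose. We will adopt the highest dose before either ratio climbs clearly above its zero-DSP value, extending the series downward if 0.5 µM already raises it.
6. Because soluble bait may simply be uncrosslinked, we will look for larger species on a non-reducing gel and compare partner recovery with and without DSP. A benefit from so little crosslinker is not established.
7. After confirming bait enrichment, we will score at least three replicates against identically crosslinked cells without the fragment.

Hits will be reported as associations that may be indirect or bridged by RNA. Any change of bait, bait level or lysis buffer will require a new pilot.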